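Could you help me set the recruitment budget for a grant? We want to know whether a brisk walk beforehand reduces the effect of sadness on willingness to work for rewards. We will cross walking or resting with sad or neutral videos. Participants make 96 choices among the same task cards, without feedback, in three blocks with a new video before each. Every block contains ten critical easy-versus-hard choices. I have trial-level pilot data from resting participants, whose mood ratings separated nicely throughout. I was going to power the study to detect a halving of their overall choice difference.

Change the schedule before setting the budget. Fresh videos can sustain reported sadness while its effect on choices dwindles. Your overall difference may therefore be only half to two thirds of the initial one, leaving less for walking to reduce.

First, move all 30 critical choices into the opening block. If essential fillers displace some, start block two with those. Secondary trials follow, and may understate mood effects.

Second, compare costs using R = Σ w_b × λ^(b−1), where w_b is the fraction of critical trials in block b and λ is the retention per block. Your present schedule gives R = 0.73 if λ = 0.7, and 0.55 if λ = 0.45. Since sample size goes roughly as 1/R², you could be paying for two to three times the necessary participants.

Third, check these assumptions, which rest on limited evidence. Plot your pilot's choice difference by block and by position within blocks. A convincingly stable difference would justify your original schedule, but stable ratings would not.

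Fourth, add later critical trials only if they increase R/√(τ² + p(1−p)/n). Here n is their total number including the early ones, p is the mean choice proportion, and τ² is the variance of true proportions within groups.

Fifth, preregister the first-block mood contrast and its interaction with walking, the latter being your primary test. If trials spill over, counterbalance items across blocks and fit a mixed-effects logistic regression crossing mood, walking and block, with the first block coded zero. In any effort-discounting model, multiply the mood term by λ^(b−1) and compare with λ = 1.

Finally, simulate the revised experiment using the pilot's first-block difference for resters and half that for walkers. Increase enrollment until the interaction reaches your target power. Repeat with smaller differences, because ten pilot trials per person give a noisy estimate, and budget from that range.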